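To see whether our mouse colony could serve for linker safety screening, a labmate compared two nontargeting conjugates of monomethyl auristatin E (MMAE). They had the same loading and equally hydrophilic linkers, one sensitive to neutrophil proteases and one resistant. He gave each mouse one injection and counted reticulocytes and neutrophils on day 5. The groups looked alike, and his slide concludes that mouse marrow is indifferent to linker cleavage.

His result may be a false negative. Early marrow loss seems to follow hydrophobicity, which he held constant, whereas harm from cleavage appears to mount with repeated dosing. He should inject on days 1, 8, 15 and 22, compare counts between conjugates before the final dose and on day 29, and confirm with marrow histology. That timing comes from sparse rat evidence, so he must establish a tolerated mouse dose and check exposure and linker stability in mouse plasma. A day 8 count will show whether any gap really opens late.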